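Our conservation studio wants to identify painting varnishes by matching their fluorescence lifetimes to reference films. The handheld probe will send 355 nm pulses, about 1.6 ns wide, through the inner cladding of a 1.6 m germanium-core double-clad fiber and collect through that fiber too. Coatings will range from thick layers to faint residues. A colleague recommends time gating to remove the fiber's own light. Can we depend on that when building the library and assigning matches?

A library built from uncut waveforms could assign one varnish two identities, depending on its brightness. Early fiber light drags the mean arrival time forward, especially for faint residues. If it makes up a fifth of the signal and leads by 16 ns, the lifetime falls by about 3 ns.

Gating removes that brightness dependence with Nufern SM-9/105/125-20A under the conditions you describe. I would not assume the same gap with another make or detector, or promise better results than careful blank subtraction.

Test the finished probe at your measuring power, in every channel, on a saline blank and then on your thinnest mock-up. Look for a blank that never saturates and is flat again before the varnish pulse begins. Should they overlap, try extra fiber before resorting to subtraction.

When they are distinct, cut at the low point between them and preserve the varnish's full rise and decay. Calculate that pulse's mean time and deduct the instrument response's mean, including travel through the probe. Process reference films and paintings identically, and assign matches from those gated lifetimes.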